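It would be easy to read "normal reporter" as "normal enzyme" in work on bacterial sensor kinases. Apparently a crippled kinase can still elicit the entire cellular response, and replication merely confirms the misleading answer. Measuring the purified protein's rate exposes the damage. Repetition can't rescue a saturated measurement.

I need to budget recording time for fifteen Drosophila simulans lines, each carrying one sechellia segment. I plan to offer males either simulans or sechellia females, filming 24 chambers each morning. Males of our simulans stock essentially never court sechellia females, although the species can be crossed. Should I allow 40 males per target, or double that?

Before counting males, I notice that my baseline can't get any more extreme, so its cause might shrink a long way unseen. Refusal is my reporter and aversion my kinase. I could spend twice the mornings collecting zeros and still dismiss a real preference segment. For this species pair, that's only a suspicion.

Aversion has no test-tube assay, so I'll pilot a milder target, F1 females, beside both pure species. If sechellia females go uncourted, while F1 females bear the donor pheromone and draw occasional courtship, I'll screen with F1 and simulans females. I'll provisionally budget 80 males per target per line and compare targets within lines, in case introgressions dampen courtship as is seen in duplication carriers.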